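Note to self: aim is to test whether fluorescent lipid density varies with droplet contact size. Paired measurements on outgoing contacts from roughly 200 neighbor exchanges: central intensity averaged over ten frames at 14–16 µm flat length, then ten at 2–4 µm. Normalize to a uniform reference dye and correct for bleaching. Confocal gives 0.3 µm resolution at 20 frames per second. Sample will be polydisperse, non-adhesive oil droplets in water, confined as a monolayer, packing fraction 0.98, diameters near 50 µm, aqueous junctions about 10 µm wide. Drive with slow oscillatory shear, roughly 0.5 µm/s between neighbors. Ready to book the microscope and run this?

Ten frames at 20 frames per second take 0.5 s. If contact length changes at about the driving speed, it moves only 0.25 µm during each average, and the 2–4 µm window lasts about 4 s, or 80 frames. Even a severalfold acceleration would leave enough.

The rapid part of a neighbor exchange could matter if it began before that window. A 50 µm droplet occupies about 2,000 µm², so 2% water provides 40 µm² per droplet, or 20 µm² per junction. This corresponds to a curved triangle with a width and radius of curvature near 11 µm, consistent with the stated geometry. The short window thus asks for a film only about a third as long as the junctions beside it are wide. Is such a film still shrinking at the pace of the drive? The textbook model says it survives until the junctions meet, but these sums give only its shape and cannot establish its stability.

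Limited experimental evidence gives reason to distrust the model here. In dense, confined emulsions, even non-adhesive ones, a flat about one junction width long can vanish within roughly 50 ms, for reasons that are not understood. That length is an order of magnitude and may differ between systems. If it holds for this sample, the last 10 µm or so would go in one frame interval, and the expected 80 frames would become one or none.

The plan is not ready to run. Make a short, faster recording of 10 to 20 exchanges under the intended shear, and measure how long contacts spend at each length. Use as the lower window the shortest range that reliably lasts 0.5 s before collapse, and book the full session once that range is known.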